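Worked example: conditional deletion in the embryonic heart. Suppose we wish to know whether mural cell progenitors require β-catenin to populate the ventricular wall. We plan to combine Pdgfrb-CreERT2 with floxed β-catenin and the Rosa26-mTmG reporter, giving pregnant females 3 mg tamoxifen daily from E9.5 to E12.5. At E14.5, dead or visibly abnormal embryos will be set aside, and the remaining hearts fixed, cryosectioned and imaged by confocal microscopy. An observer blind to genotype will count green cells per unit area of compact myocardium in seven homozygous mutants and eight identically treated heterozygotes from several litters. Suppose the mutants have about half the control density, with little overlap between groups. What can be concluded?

I picture a progenitor that recombines between E9.5 and about E13, turns green, loses its remaining β-catenin, and must still survive, divide and enter the wall. Its heterozygous counterpart experiences the same tamoxifen and Cre activity, so their toxicity should not create the difference.

Could it simply be living in a younger heart? Colonisation is rapid at this stage, but I would roughly estimate that halving the density needs a lag of half a day to a day across nearly all mutants. Deletion in Pdgfrb-expressing cells elsewhere could slow an embryo, yet such a consistent lag should show in size, limbs and heart shape. These embryos look normal and come from several litters, so I think general delay is an unlikely main explanation. Recording limb stage and wall thickness would check it cheaply.

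Some green cells may retain an unrecombined allele, and the worst affected embryos are set aside. Both would tend to understate the defect.

I would conclude that β-catenin is needed in the Pdgfrb-expressing lineage for its descendants to populate the compact myocardium at normal density by E14.5. The count does not distinguish impaired migration from reduced proliferation or survival, or show that the deficit is permanent, and mural identity would need marker staining.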